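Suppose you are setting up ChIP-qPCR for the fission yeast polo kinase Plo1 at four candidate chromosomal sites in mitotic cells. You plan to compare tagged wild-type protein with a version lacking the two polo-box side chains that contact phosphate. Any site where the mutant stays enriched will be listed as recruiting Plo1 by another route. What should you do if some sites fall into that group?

**Problem:** Enrichment of this "pincer" mutant does not establish another route. In G2/M-arrested budding yeast, Cdc5-H641A/K643M keeps roughly 50–70% of its cohesin-site signal, although recruitment depends almost entirely on the polo-box binding Scc1. W517F/V518A/L530A and W517F/H641A/K643M each remove nearly all of it. Plo1 may behave similarly, so check before classifying sites.

**Test:** Align Plo1 with Cdc5 and build the equivalent of one triple mutant. Provide a repressible wild-type copy in case the mutant cannot support growth, and shut it off for the assay. Compare wild type, pincer, triple and untagged strains at all four sites in three independent cultures. Check soluble protein by Western blot, remembering that matching amounts do not demonstrate proper folding.

**Confirmation:** If you can identify the binding partner, replace groups of its serines and threonines with alanine, including those outside Cdk motifs. Verify that it still binds chromosomes, then measure intact Plo1.

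**Decision:** Keep the pincer allele wherever it reaches background at normal abundance. Elsewhere, withhold the label "another route" and judge the site using the triple and partner mutants.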